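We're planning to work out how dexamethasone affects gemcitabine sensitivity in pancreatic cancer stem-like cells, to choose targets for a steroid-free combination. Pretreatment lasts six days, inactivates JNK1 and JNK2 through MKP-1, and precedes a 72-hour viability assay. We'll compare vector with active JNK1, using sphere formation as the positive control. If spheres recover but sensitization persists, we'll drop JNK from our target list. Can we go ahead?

Look at what your positive control certifies. You suppress a group of related enzymes, reinstate one, and confirm it with a function that this one performs. Such a control says nothing about functions performed by the rest of the group, which may all remain lost.

Sphere recovery would therefore validate the construct for JNK1's work while JNK2 remains off. That matters because the survival protein survivin appears to depend mainly on JNK2 in these cells. The steroid probably lowers it that way, though this isn't proven, and whether drug sensitivity follows is something you must test. Your decision rule could discard the target you are looking for.

Change the rule before starting. Persistent sensitization should first raise the possibility that stemness and survival belong to different isoforms. Silence JNK1 and JNK2 one at a time, check that the untargeted one is intact, and compare spheres, survivin and gemcitabine response. Silence both if neither suffices. Then see whether MKP-1 knockdown blunts the steroid's effect, and whether two chemically different JNK inhibitors sensitize without steroid. If everything points to JNK2, keep it on the list and attempt a rescue with its active form. Drop JNK if confirmed family-wide inhibition leaves gemcitabine sensitivity unchanged.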